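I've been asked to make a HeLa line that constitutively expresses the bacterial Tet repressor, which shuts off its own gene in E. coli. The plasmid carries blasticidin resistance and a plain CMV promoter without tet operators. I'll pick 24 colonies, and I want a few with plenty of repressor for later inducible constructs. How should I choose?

Choosing by abundance gives me pause, since a fixed signal requirement can exclude real but atypical cases. Demanding large currents would probably throw out many valid recordings from tiny tumour immune cells, for instance.

Here the atypical case would be a repressor that depresses its own level. Working CRY1 clones can hold less total CRY1 than their parents, probably because it represses both the native gene and the partners that protect it. That needs a route from the protein back to its own supply or survival. TetR acts through tet operators, my promoter has none, and HeLa has no native TetR to lose.

So abundance is a fair guide. I'll blot equal amounts of lysate with anti-TetR, include parental cells, and expand the three or four clones with the strongest full-length bands.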